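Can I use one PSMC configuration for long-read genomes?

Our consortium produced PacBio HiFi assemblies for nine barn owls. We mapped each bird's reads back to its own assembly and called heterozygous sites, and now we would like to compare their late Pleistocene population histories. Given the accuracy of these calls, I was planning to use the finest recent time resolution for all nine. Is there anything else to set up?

You should still let each bird's results determine its time pattern. HiFi improves the calls, but a diploid genome contains few very recent coalescence events however you sequence it. Finer intervals sometimes eliminate a bogus recent peak and sometimes generate one, even among members of one species.

Give every owl three otherwise identical runs: `-p "4+25*2+4+6"`, `-p "2+2+25*2+4+6"` and `-p "1+1+1+1+25*2+4+6"`. The coarse one is your only control for damage done by subdivision.

View them on shared axes and distrust any one-interval tower that another run lacks. For that owl, adopt the run in which such towers stand lowest relative to their taller neighbor. Default to the coarse run if there are none, and don't count wide humps. A tower in all three makes that period inconclusive.

Check that older segments agree and that birds from one population match, then bootstrap. Recheck differences between owls on one common pattern, and document your criterion, choices and unused runs.

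Evidence for this approach in birds is thin, so compare with SMC++. The latest thousand or so generations remain unreliable.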